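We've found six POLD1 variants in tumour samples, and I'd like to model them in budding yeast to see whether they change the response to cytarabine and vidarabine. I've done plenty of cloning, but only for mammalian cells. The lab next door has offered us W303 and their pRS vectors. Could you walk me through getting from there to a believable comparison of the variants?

I'd make the equivalent mutations at the native POL3 locus, in a strain engineered to activate the drugs. Ordinary yeast phosphorylates them poorly, so first integrate human adenosine kinase (ADK) for vidarabine and deoxycytidine kinase (dCK) for cytarabine. One pRS305 construct at LEU2 can carry both, under the TEF1 and ADH1 promoters respectively. Native uptake suffices in defined medium lacking thiamine, adenine, uracil and leucine, so repair W303's ade2 and, after any URA3 selections, ura3. Ask whether the W303 is RAD5 corrected, since the original rad5-535 allele affects damage tolerance.

Align POLD1 with Pol3 and prioritise conserved residues. Where the residue differs, you also need a control carrying the normal human amino acid, and variants in poorly aligned regions are better tested in human cells.

Introduce each change by lithium acetate transformation with a Cas9/guide plasmid and a donor with about 40 to 50 bases of homology per side and a silent PAM change. Sequence, lose the plasmid and promptly freeze three independent isolates, because mutators drift. POL3 is essential, so remake any unrecoverable variant in a diploid and dissect it. Heterozygous diploids also model most tumours better.

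Alternatively, shuffle plasmids. Cover a pol3 deletion with POL3 on pRS316, introduce variants under the native promoter on pRS314, and select against the first plasmid on 1 g/L 5-FOA. This reveals lethality quickly, although copy number variation adds noise.

Before testing variants, pilot each drug from about 1 µM to 1 mM, as solubility allows, using wild-type POL3 and proofreading-deficient pol3-01 in your engineered host. Include a strain lacking both kinases. Validate vidarabine separately, since cytarabine sensitivity doesn't guarantee its activation, and keep DMSO constant. Add the human transporter ENT1 if pol3-01 responds weakly despite confirmed kinase expression.

Then run eight or so doses in the same dropout medium at 30 °C, starting at OD600 0.02 and reading for 24 to 48 hours, with all isolates on three separate days. Normalise each to its untreated growth, compare IC50s with confidence intervals, and confirm by spotting. Blot for both kinases, since unequal expression can mimic a variant effect. Reverting any hit shows that the variant is responsible. If you also want canavanine mutation rates, restore CAN1 at the outset, because W303 carries can1-100.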